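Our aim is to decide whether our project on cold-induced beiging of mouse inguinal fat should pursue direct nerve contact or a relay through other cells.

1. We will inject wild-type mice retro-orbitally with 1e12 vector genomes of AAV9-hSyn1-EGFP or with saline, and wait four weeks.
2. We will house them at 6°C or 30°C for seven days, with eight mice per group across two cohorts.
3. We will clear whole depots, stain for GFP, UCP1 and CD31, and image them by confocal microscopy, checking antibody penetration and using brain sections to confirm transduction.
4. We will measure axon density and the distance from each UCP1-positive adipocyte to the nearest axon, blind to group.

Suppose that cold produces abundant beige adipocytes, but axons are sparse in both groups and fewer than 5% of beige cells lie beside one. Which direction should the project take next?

The distance from a beige cell to its nearest axon depends on how many of the axons I can see, and here I can only see those that express GFP. The fibres that matter most for cold-induced beiging are sympathetic, with cell bodies in ganglia outside the brain. So before interpreting the 5% figure, I need to know whether the virus labelled those neurons.

Some other explanations seem unlikely. Abundant beige cells tell me that the cold exposure worked. Poor staining deep in the depot could hide axons, but the penetration check addresses that, and four weeks should be enough for expression. Blinding and two cohorts make scoring bias or a bad batch less worrying, although an incomplete label would give the same misleading result both times.

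The brain sections don't settle the labelling question. They show that the virus was active and reached some central neurons. The synapsin promoter favours expression in neurons, but it cannot make the capsid enter every kind, and I wouldn't assume that intravenous AAV9 reaches most sympathetic neurons or fills their finest terminals with detectable GFP. Results differ between labs on how well AAV9 with this promoter labels such fibres. The saline group only measures background, while CD31 shows vessels. Nothing in the outline tells me what fraction of the local nerves is visible.

That matters because missing axons both lowers their apparent density and lengthens the distances to them. A densely innervated depot with patchy labelling could give exactly the proposed result at both temperatures. Since I expect inguinal fat to contain plenty of sympathetic fibres, especially where it beiges, I think incomplete labelling is the likelier explanation. I am quite sure the result could not distinguish it from a real lack of contact.

I would therefore hold off choosing a direction and repeat the measurement with tyrosine hydroxylase staining alongside GFP and UCP1, using spare tissue if there is any. If that reveals many GFP-negative fibres beside beige cells, direct signalling remains a good lead. If the cells are still far from well-stained fibres, a relay becomes worth testing, though noradrenaline diffusing from a distance would remain possible.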